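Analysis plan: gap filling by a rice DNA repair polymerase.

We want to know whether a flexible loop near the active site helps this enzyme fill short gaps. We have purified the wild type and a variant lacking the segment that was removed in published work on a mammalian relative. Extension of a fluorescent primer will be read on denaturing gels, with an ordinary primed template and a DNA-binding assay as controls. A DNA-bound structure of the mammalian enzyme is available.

No defect will be assigned to the loop from this variant alone. Borrowed endpoints can remove an ordered hinge residue that positions the primer, and that single loss can explain the whole phenotype. Neither control excludes this, since binding and extension on an easy template can both survive a missing contact.

We will first map both endpoints onto the structure and mark nearby DNA contacts. We will then build three more variants: a deletion of the disordered interior that spares every marked residue, the published deletion with only the suspect residue restored, and an alanine substitution of that residue in the intact enzyme. If no suspect emerges, we will shorten the deletion from each end separately.

All proteins will be titrated over a thousandfold range and compared by the amount needed for equal gap filling. An active interior deletion and add-back, together with an impaired point mutant, will implicate the hinge. Impairment of a folded enzyme with intact hinges will suggest that the loop body contributes. Either conclusion will apply only to gap filling.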